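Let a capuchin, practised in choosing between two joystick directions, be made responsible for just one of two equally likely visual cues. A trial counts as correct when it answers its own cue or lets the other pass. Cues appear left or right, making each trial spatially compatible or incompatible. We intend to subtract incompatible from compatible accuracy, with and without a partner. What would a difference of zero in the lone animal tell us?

Write g and n for response probabilities to its own cue and the other. Within either trial type,

accuracy = g/2 + (1 − n)/2 = 0.5 + (g − n)/2.

Alone, capuchins with only two-choice training nearly always respond, so g ≈ n ≈ 1. Both accuracies become 0.5 and cancel, whatever the animal represents. After go/no-go training, they show a solo effect.

Since results vary by laboratory, measure absolute accuracy, g and n yourself. On finding both rates near 1, as expected, reward correct withholding alongside correct responding, then retest. Require g clearly above n before interpreting the joint effect socially.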